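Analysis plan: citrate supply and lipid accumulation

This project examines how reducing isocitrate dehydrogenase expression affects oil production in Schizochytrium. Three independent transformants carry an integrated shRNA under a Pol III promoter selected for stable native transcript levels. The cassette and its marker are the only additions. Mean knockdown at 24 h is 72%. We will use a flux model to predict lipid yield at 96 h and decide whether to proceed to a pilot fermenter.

The primary analysis will assume that repression declines. Holding it at 72% would probably exaggerate the late effect, because silencing fades in this host despite stable native promoter output. The absence of an amplifying RNA-dependent RNA polymerase (RdRP) is a plausible but unproven cause.

Our central estimate of fractional knockdown will be K(96) = K(24) − 0.20, or 0.52. This treats the roughly 20% that an added RdRP restores at 96 h as the amount otherwise lost. We will also report the relative interpretation, K(24)/1.2, or 0.60. Modelled enzyme capacity will rise accordingly over the run.

Both values will be labelled as estimates, since their basis is limited and indirect. Sensitivity runs will cover a subjective loss range of 5–35 points, corresponding to final knockdown of 37–67%.

If the pilot decision changes within that range, we will first assay all three transformants and the parent at 24, 60 and 96 h. Normalised transcript abundances, R, will give K(t) = 1 − R_shRNA(t)/R_parent(t), and these measurements will replace the estimates.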